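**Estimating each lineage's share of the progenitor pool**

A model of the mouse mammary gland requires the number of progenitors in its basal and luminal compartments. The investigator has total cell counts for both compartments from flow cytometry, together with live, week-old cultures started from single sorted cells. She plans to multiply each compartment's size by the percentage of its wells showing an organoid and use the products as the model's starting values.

Any error in those percentages passes straight into the model. Small clones escape inspection, which can roughly halve the luminal estimate while barely affecting the basal one.

Before multiplying, replate each well individually into a colony assay, whether or not it appears occupied. Multiply compartment size by the proportion of wells that generate epithelial colonies. Enter colony yield per positive clone as a separate parameter, so that weak expansion is not counted as scarcity. These totals describe potential after culture, and estimating pre-existing activity also requires assaying freshly sorted cells.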